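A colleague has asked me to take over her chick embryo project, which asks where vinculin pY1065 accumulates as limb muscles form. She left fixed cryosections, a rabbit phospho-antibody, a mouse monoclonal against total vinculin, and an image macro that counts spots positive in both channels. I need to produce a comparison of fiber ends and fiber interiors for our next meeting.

That macro assumes the monoclonal sees phosphorylated vinculin. In fixed developing mouse heart, V9131 and V4505 miss cytoplasmic pY822 puncta, and a similar failure has been reported for pY1065. I cannot assume chick muscle behaves likewise, so I will check. I will image whole fibers and test whether unmatched spots vanish after phosphatase treatment and appear with a second phospho-antibody. Those checks are weaker than a site mutant, but passing both would argue against requiring overlap. Meanwhile, I will outline fibers with alpha-actinin and divide mean background-subtracted phospho-intensity at their ends by that in their interiors.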